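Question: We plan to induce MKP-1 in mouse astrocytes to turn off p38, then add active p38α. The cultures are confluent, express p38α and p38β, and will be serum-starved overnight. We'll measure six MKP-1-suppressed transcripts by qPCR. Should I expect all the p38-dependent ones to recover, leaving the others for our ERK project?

Best answer: You are inhibiting more members of a family than you are replacing. Where members have their own targets, the unrescued list can mix outsiders with targets of the members still switched off.

MKP-1 acts on p38β as well as p38α, so any transcript that needs p38β may stay low and be wrongly handed to the ERK project. I can't say whether any of your six does, but don't count on full recovery.

Read a partial rescue first as possible isoform specialization. Knock down α and β separately, confirm that each knockdown spares the other, and run all six assays. Check that knocking down MKP-1 during induction relieves the suppression, remembering that this alone cannot distinguish p38 from ERK or JNK. A transcript that also falls with β knockdown and with two distinct p38α/β inhibitors most likely belongs to p38β, so try rescuing it with that isoform.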